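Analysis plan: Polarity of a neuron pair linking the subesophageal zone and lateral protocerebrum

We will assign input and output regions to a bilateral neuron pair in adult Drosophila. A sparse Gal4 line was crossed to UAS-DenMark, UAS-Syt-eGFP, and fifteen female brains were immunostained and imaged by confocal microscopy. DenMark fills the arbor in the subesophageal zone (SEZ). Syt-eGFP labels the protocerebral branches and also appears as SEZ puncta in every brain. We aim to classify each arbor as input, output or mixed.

The SEZ arbor will not be classified as mixed before a reporter-only control is complete. The reporter can label this region green aberrantly under unrelated drivers, making a dendrite appear to have release sites. Neither sparseness nor agreement among brains addresses this, because all the animals inherit the same reporter.

1. We will cross the reporter stock to Gal4-free flies. Their daughters and a new experimental cohort will be stained together and imaged at identical laser power, gain and section spacing. This is the decisive comparison. Primary antibody omission will not be accepted in its place, as it cannot expose unintended GFP expression.
2. We will inspect available crosses of this stock to unrelated drivers and record recurring green SEZ features as suspected background.
3. We will map the pair separately with a membrane marker, using single-cell clones where possible. Puncta will be compared with branches in individual optical sections to avoid false overlap in projections.
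4. Signal will count as output only if it follows those branches and is absent from, or clearly exceeds, the matching control location. Variation among control brains will determine the threshold. The same rule will govern the protocerebrum. The SEZ will remain in the analysis because true terminals and background can coexist.
5. Ambiguous signal will be retested with tagged Bruchpilot-short and a corresponding driverless control.

Interim reports will state: "The labeling suggests input in the SEZ and output in the lateral protocerebrum. SEZ puncta were not interpreted as output because the reporter can label this region aberrantly." If controls reproduce the puncta, legends will identify them as background, and local output will be described as unproven rather than excluded.

The artifact is known from a single laboratory's qualitative description, and its cause, magnitude and occurrence in other insertions are unsettled. A blank SEZ in our controls will remove this concern for our stock.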